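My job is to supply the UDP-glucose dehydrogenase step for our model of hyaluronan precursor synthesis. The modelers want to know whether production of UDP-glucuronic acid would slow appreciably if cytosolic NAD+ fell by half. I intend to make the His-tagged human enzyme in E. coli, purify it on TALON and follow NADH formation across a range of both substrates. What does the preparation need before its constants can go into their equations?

Most people would purify to a single band, confirm the specific activity and fit the curves. Neither check would reveal the UDP-4-keto-xylose sitting on roughly three quarters of the subunits. This inhibitor stays through salt washes, dialysis and gel filtration, and it produces a lag that I could mistake for the enzyme's own behavior.

The greater danger for the model is an apparent NAD+ Km very roughly ten to twenty times too high, probably because the inhibited hexamer needs extra NAD+ to activate. We could predict far too much sensitivity to falling NAD+. Competition would also about double the apparent Km for UDP-glucose.

After the usual column washes, I will therefore run 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak has passed. It must contain no glycerol, which complexes borate and lowers the pH. Then I will elute with 300 mM imidazole in 50 mM Na/K phosphate, pH 7.8, and dialyze.

The modelers will get constants from stripped enzyme, fitted to allow for its mild negative cooperativity for NAD+.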